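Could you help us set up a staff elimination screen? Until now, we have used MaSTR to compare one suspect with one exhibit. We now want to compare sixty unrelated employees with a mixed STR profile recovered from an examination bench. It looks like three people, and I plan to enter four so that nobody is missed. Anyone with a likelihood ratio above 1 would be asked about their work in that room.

The spare fourth contributor is what matters here. If it is surplus, MaSTR's Simple likelihood ratio (LR), labelled "sub-source", could flag most or all of your staff. It does not track contributor position, which probably lets people fit different components at different loci.

Screen on the Overall LR, even though its label reads "sub-sub-source". It holds an employee in one position, multiplies across loci, repeats for each position and averages the products. That answers whether the employee contributed at all, and usually leaves absent people below or close to 1. Check both definitions in your release.

Evidence on the inflation is sparse, so first analyse known mixtures at their true count, one fewer and one more. Record both LRs for donors and many simulated outsiders. No more than about one outsider in a hundred should reach 100.

Then run the bench profile in duplicate at three and four contributors, expecting duplicates to agree within about tenfold. Disclose count-dependent findings, and give little weight to values barely above 1.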